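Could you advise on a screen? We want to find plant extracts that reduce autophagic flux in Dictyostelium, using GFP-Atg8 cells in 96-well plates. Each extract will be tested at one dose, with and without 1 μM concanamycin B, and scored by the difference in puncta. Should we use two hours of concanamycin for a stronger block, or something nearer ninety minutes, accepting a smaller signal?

Your score treats whatever a blocker changes as the work of one pathway. When the blocker also shifts a connected process, the subtraction silently includes both. Neuroscientists meet this with T-type calcium channel blockers, which also shrink the dendritic voltage spike. That probably cuts entry through other channels and exaggerates the T-type share.

In your cells, two hours of this drug can mildly change counts even when autophagy is absent, probably because GFP-Atg8 marks other structures too. If those increase, an extract that stops autophagy could still show apparent flux, and you might discard it.

I'd favour the shorter treatment, but ninety minutes is only a starting guess. Pilot wild type and a matched atg1 knockout, both with your reporter, at 30, 60, 90 and 120 minutes in your plates. Calculate drug minus vehicle for each, since the knockout may have aggregates already. Your floor is the time when lysosomes are impaired and the wild-type difference is reliably positive. Your ceiling is where the knockout's difference departs from zero. Screen between the two, even at the cost of an incomplete block.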